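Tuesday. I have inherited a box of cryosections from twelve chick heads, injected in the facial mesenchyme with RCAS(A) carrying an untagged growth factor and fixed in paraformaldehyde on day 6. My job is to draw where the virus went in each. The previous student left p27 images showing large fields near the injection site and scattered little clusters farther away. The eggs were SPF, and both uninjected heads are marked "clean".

I am tempted to trace those images, but p27 only tells me that a cell makes Gag. Endogenous proviruses commonly do that in SPF embryos, in broad fields as well as tiny clusters, so neither pattern is safe. The clean heads do not rescue me, because embryos within one flock differ. A p19 stain would just light up the same cells.

I need something the vector has and the host lacks. Its envelope is subgroup A, whereas the endogenous loci are E. I will put chicken anti-A antiserum on spare sections overnight at 4°C, starting at 1:5000, and follow with fluorescent anti-chicken IgY.

That reagent rests on unpublished experience, so I must titrate it myself on known infected and uninjected tissue. I will stain every fifth section of more uninjected heads to find Gag-positive tissue, which should be envelope-negative. A secondary-only slide will reveal embryonic IgY. If the serum disappoints, I will probe the subgroup-specific parts of gp85 in situ.

My drawings will show envelope signal only. Whether those cells make the growth factor is a separate question.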